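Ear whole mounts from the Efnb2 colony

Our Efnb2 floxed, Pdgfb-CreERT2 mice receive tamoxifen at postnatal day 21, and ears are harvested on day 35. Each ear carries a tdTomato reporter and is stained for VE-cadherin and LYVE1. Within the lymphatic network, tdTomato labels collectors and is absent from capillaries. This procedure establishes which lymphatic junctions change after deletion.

Score the unlabelled capillaries as well as the collectors, and compare both with tamoxifen-treated Cre-negative littermates. Collector damage can disorganize buttons in untargeted capillaries by day 35, without any further challenge.

1. Record tdTomato in every segment, because an indirect effect can only be argued for unrecombined cells.
2. Identify vessels by blind ends, valves and position, because mutant collectors may gain LYVE1.
3. Grade collector junctions as linear, thick or reticular, jagged, or discontinuous, and calculate fractions per mouse. Severe damage warns you that the capillaries feeding them may be affected.
4. Measure button length, spacing and orientation against littermate ranges, because healthy buttons are already discontinuous. Look for irregularity, and do not presume orderly zippers.
5. Never use mutant capillaries as the baseline, because that would define any secondary damage as normal.
6. Add an earlier harvest and a tracer test to check whether collectors fail first and drainage suffers. Poor flow is an unproven explanation, and the proportion of buttons affected is unknown.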